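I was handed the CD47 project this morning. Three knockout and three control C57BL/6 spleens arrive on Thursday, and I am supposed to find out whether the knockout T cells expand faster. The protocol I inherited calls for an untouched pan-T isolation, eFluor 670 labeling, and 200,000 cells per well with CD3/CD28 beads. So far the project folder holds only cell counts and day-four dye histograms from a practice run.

I need to know what those histograms contain. If our kit removes NK cells by CD49b, CD11b and B220, immature ones lacking those markers will stay. Knockout spleens carry more, and they divide more in stimulated cultures, so I could mistake NK growth for a T-cell phenotype.

I'll stain all six preparations for viability, CD3, CD4, CD8 and NK1.1 before labeling, compare NK carryover, and seed 200,000 divided by each CD3+ fraction. On day four I'll repeat the stain and score division only in CD4+ and CD8+ cells lacking NK1.1.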